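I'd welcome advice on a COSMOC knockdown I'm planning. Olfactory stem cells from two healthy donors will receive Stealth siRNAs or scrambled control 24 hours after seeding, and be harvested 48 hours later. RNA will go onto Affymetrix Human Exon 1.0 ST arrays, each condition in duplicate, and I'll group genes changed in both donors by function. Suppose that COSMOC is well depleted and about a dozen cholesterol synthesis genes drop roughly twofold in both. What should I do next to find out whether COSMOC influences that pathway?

The first consideration is whether the arrays could have produced this pattern by themselves. Duplicates from two donors give weak evidence for any single gene, and individual probes can cross-hybridise. However, exon arrays summarise many probes per gene, and the cholesterol synthesis genes have largely unrelated sequences. Noise or hybridisation error would have to push a dozen members of one pathway down twofold in both donors. That is very unlikely, whereas coordinated movement is just what their shared regulator, SREBP2, produces. The transcript changes are probably real.

Their cause is less certain. Using the same siRNAs in both donors reproduces any off-target effect, which a scrambled sequence does not control for. SREBP2 targets also respond to cell density and lipid supply. Matched medium and transfection reagent remove most of that concern unless knockdown noticeably alters growth, which cell counts at harvest would reveal. An off-target effect could account for the whole signature, so it is the alternative most worth testing.

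The next step is therefore to repeat the depletion with at least two non-overlapping siRNAs used separately, or with an antisense oligonucleotide, at matched density and serum. RT-qPCR of HMGCR, HMGCS1, SQLE, DHCR7 and LDLR provides a sufficient readout, with no need for more arrays. The neighbouring gene MOCOS should be measured too, as a possible intermediary. Rescue with siRNA-resistant COSMOC would be strong evidence, although failure would not exclude an action at its own locus. If the drop holds, nuclear SREBP2 and labelled acetate incorporation into cholesterol will show whether regulation and synthesis change, since serum uptake can mask effects on total cholesterol. For now, the result is a credible lead that COSMOC supports expression of this pathway.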